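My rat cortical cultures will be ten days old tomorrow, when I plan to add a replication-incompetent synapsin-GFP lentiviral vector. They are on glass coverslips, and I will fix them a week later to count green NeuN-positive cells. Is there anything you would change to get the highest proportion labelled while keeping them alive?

People usually add only the vector, which misses some neurons, apparently because their hyaluronan-rich matrix blocks access. Digest it during delivery. Tomorrow, prepare bovine testicular hyaluronidase at 90 U/mL in complete medium, warm it, and add it as one-third of the final volume, followed by vector. Keep this 30 U/mL mixture on for two days or longer. More neurons should turn green without a detectable survival cost, though much stronger doses are toxic. Evidence is limited, so check labelling, death and morphology against enzyme-free coverslips.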